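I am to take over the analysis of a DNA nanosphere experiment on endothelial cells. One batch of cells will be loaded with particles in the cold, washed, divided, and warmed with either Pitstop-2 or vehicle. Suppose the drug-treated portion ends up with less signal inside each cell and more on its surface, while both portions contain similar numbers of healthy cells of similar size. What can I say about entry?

I would worry about lost binding if surface signal had dropped along with uptake, which can happen when endothelial cells meet the inhibitor before the particles. Here both portions start from the same loaded batch, and the treated cells finish with more outside. They plainly have no shortage of bound particles to take in, and neither cell loss nor shrinkage explains the difference.

I therefore need no binding correction or additional titration. I will express internal signal per cell as a fraction of its vehicle value and report that Pitstop-2 impaired entry.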